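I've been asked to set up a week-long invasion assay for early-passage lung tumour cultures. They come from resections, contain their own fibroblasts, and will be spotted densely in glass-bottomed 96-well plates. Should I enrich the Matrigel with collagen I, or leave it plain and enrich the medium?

The first choice asks one material both to provoke the cells and to stay still beneath them. Cells that pull hard can crumple a soft support once it offers them purchase.

In head and neck cultures, fibroblasts do this to collagen-containing gels, probably through integrins, and can ruin them in about five days. For lung that is only my suspicion, but I would risk underestimating spread and losing the endpoint.

I'll leave out the collagen and start with the head and neck recipe: pure Matrigel at 4 mg/mL, fed with complete endothelial growth medium and fibroblast-conditioned medium at 1:1. Since it may not transfer, I'll first run untreated wells of each isolate for the whole week, beside a few containing collagen. Before adopting it, I need to see intact gel edges, invasive outgrowth, and both cell populations on E-cadherin and vimentin staining.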